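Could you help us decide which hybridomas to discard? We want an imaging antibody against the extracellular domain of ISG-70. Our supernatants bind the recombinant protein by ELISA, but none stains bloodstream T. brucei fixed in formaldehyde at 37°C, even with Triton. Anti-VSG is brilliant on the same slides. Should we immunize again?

Blank images like these can arise when warm formaldehyde fixation hides ISG-70, probably by cross-linking the overlying VSG into a mesh that detergent cannot dissolve. VSG itself stays accessible, so that control misses the problem.

Keep your clones and rescreen on cells chilled before fixation. Add five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose), spin at 4°C, then wash and resuspend cold. Mix with an equal volume of cold 6% paraformaldehyde for 10 minutes at 0°C. Recovery is not assured for every antibody, so image warm-fixed cells alongside.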